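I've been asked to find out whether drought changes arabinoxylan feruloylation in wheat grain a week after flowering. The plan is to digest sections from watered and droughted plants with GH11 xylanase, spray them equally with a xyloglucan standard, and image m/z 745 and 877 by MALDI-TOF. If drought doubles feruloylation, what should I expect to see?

Sections can differ in how well they yield ions, but the internal standard takes care of that.

What bothers me is that I'd be naming a compound in a crowd of its relatives from one coordinate. Whatever else lands there gets added to my answer. People assaying lipid attachment to the protein LC3B meet this on gels: a soluble intermediate can run with the lipid-linked product, so even an unproductive reaction looks active.

What could land on my peaks? Young wheat arabinoxylan is heavily acetylated, and a pentose plus an acetyl is two daltons lighter than a feruloyl. The acetylated fragments at 743 and 875 therefore put their M+2 isotopes on my targets, too close for our TOF to separate. Those isotopes carry about a tenth of their parents' intensity, while ferulate may give under 1% of the nonferuloylated signal. A true doubling could barely show, and a change in acetylation could pass for a ferulate response.

So I need acetylxylan esterase in the xylanase spray to uncover the feruloylated oligomers. Alkali won't do, since it strips ferulate too. I'll try a CE6 enzyme, check that it spares a feruloylated standard, and increase the dose until the 42 Da ladders vanish in both groups. I'll compare feruloylated-to-nonferuloylated ratios only once 743 and 875 have disappeared and 745 and 877 are still there.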